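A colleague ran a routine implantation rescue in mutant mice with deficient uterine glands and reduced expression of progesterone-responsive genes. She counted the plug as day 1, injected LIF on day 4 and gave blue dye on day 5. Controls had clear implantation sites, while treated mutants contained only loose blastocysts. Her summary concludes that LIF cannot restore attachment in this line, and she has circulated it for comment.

The conclusion is premature, because weak progesterone signaling may leave the uterus unready on day 4 but receptive later. She should find when mutant Ihh, Hdc, Fst and Ltf resemble day 4 controls and inject then. For a one-day lag, that means 50 µg LIF intraperitoneally at 09:00 on day 5, with treated and vehicle mutants scored on day 6. That schedule derives from one line and is unlikely to help if her markers never recover. If attachment returns with poor decidualization, induced diapause can test whether extended progesterone exposure corrects it.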